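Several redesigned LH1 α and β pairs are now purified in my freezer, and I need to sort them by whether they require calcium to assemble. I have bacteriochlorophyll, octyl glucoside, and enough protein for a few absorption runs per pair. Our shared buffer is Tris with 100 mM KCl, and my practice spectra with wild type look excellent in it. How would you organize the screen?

Your shared buffer could put the weakest pairs in the wrong category. Its KCl alone contributes 0.1 M ionic strength, while marginal designs may stop assembling detectably without calcium at around 0.06 M. They would then seem to require something that only helps them. Wild type is too tolerant of salt to warn you.

Run the screen near 0.02 M instead. A solution of 4.35 g Tris base and 2.21 g Tris hydrochloride per liter needs no pH adjustment and should receive no salt. Account for every additive, including chelators, using I = ½Σcz², with c in mol/L and z the ionic charge.

Keep each α with its intended β, add pigment, and take the detergent through 0.9%, 0.75% and roughly 0.64% to optimize B820. Divide each mixture into an untreated tube, a 5 mM CaCl₂ tube and a 15 mM NaCl tube, the last two having equal ionic strength. Read LH1 relative to free pigment after chilling to 4 °C.

Label pairs as unaffected, enhanced by calcium, or undetected without it at the stated ionic strength. The salt threshold is poorly established, so spend leftover protein testing higher concentrations.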